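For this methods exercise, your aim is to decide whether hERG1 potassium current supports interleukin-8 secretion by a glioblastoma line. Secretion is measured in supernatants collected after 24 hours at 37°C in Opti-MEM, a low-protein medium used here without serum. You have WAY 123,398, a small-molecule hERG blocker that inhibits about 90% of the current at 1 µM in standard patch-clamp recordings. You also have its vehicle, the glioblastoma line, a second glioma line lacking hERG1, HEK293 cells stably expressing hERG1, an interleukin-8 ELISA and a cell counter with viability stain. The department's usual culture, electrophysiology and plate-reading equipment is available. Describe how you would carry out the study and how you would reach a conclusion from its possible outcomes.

The natural design compares blocker with vehicle in both glioma lines and expresses interleukin-8 per viable cell. Its interpretation depends on what the drug actually does during the incubation.

Reduced secretion could reflect death or slower growth, but viable counts cover that. An action unrelated to hERG1, including interference with the ELISA, should also appear in the hERG1-negative line, provided that line secretes measurable interleukin-8.

Unchanged secretion is harder to read. The 90% figure comes from brief recordings in saline, whereas the experiment lasts a day at 37°C in culture medium. Serum binding is excluded, and binding to Opti-MEM's small protein content is probably modest. Low protein does not, however, exclude degradation, adsorption to plastic, cellular uptake or altered potency in this medium. These are only risks, but any could produce a false negative, and raising the dose blindly would invite off-target effects. The HEK293 cells offer a direct measure of the blocking activity that remains.

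The study should therefore begin by incubating 1 µM drug and a few higher concentrations for 24 hours in Opti-MEM over glioblastoma cells. These media are then applied undiluted to patch-clamped HEK293-hERG1 cells, ideally near 37°C, and tail currents are compared with those in matched vehicle medium and freshly prepared drug. The lowest concentration still giving about 90% block becomes the working dose. Both glioma lines then receive that dose or vehicle in at least three independent experiments, followed by ELISA and viable counts.

A fall per viable cell confined to the hERG1-positive line would support a role for the current with moderate confidence, since the lines differ in other ways. A similar fall in both would point to another target, while a fall accompanied by substantial death would be inconclusive. A selective rise would suggest that the current restrains secretion. Unchanged secretion would count against a substantial supporting role only if the 24-hour medium still blocked the channel.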